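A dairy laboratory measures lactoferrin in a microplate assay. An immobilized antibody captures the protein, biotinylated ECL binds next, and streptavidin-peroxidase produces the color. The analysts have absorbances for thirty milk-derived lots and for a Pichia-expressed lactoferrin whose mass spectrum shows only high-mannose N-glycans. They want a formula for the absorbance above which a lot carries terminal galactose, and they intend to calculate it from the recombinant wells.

Calculate the threshold from milk lactoferrin digested with β1-4-galactosidase, and accept the Pichia protein as a negative only if it measures as one.

Below saturation, absorbance is approximately A = B + C(G + X). Here B is background, C is captured protein, G is galactose-dependent binding per unit of protein, and X is all other binding to it.

The yeast wells give B + C × X(yeast). Mass spectrometry supports G = 0 but says nothing about X. ECL, like GSL-1 and EEL, can bind high-mannose yeast protein. If X(yeast) exceeds G + X(milk), truly galactosylated lots fall below the supposed negative.

Digestion instead removes G while preserving the sample's own X. Verify removal independently, match C with an antibody probe, and work where signal rises with dilution-series input. It follows that the cutoff should be the digested mean plus three standard deviations. Positives must exceed it and lose signal relative to a mock digest.

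Evidence for this binding is thin, labs disagree, and mannose is an unproven cause. Check your own controls against buffer-only wells.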